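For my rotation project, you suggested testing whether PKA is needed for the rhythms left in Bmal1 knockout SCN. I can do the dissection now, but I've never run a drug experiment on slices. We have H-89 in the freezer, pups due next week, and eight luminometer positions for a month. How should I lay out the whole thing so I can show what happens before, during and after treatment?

I'd run one experiment of about 24 days, with each slice as its own control and a vehicle group handled identically. Plan two washouts, because although H-89 is reversible and wild types recover promptly, knockouts usually stay flat until the second. They may be sensitive to leftover drug or need another stimulus from fresh medium.

1. Genotype the pups early and confirm they carry the reporter. Heterozygote crosses give only a quarter knockouts, so you may need two litters.
2. Allocate three positions to knockouts with H-89, three to knockouts with vehicle, and two to wild types with H-89. Culture spares if you can.
3. Record seven days of baseline at 36 °C, on inserts over 1.2 mL of recording medium with 0.1 mM luciferin. Knockout peaks are irregular, so require several clear ones before randomising slices.
4. Treat for five days, starting with 10 µM H-89 from a 10 mM DMSO stock. Controls get 0.1% DMSO. Move inserts into prewarmed dishes.
5. Wash every insert three times for 10 minutes in warm drug-free medium, because the membrane and tissue carry drug over. Transfer to a new dish of fresh recording medium and record for about five days, though the best interval is uncertain.
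6. Transfer every slice to fresh medium again, since the initial rinses may not be enough, and record for at least seven days. If slices still stay flat, finish with a one-hour pulse of 10 µM forskolin to check responsiveness.

Compare peak number, prominence, peak intervals and mean counts across stages, excluding 12 to 24 hours after each transfer. Fix your peak criteria beforehand, as sine fits describe these rhythms poorly. Report how many slices regain repeated peaks after each washout.

Loss of peaks followed by recovery, with vehicle slices fluctuating throughout, would support your hypothesis. Without recovery after both washouts, you cannot exclude toxicity, so try 3 to 5 µM next. If nothing changes, try 20 µM.

Treat three per group as a pilot. H-89 inhibits several other kinases, so confirm any effect with Rp-8-Br-cAMPS or a PKI peptide before attributing it to PKA. Practise the transfers on spare wild-type slices first, keeping liquid off the tissue.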